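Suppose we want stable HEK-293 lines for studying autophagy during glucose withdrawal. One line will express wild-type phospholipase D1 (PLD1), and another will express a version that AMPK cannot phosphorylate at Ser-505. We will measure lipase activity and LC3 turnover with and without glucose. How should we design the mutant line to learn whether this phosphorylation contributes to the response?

After subtracting empty-vector background, starved activity equals basal activity times fold activation. Starvation therefore adds basal × (fold − 1). This increment vanishes when the fold is one, meaning regulation is lost, or when basal activity is zero, meaning the enzyme is dead. Only a mutant with intact basal activity separates the two.

The customary S505A seems to abolish basal activity, though only anecdote supports this. S505Q retains it while blocking AMPK phosphorylation and activation by glucose withdrawal. Build the line with S505Q, and confirm wild-type basal activity at matched expression before scoring autophagy.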